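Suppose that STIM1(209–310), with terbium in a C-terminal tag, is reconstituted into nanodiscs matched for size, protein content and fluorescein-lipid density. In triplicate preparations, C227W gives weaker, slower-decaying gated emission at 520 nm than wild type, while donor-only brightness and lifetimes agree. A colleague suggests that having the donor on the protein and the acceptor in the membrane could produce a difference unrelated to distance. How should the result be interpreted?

Terbium emits over milliseconds, whereas directly excited fluorescein decays in nanoseconds. Gated emission at 520 nm, which falls between the main terbium bands, therefore comes mostly from fluorescein receiving energy from terbium, and its decay follows the lifetime of the donors supplying it. Less efficient transfer makes that signal both weaker and slower, as seen with C227W.

Could the placement of the probes cause this without a change in distance? Something else governing transfer would have to differ between the two proteins. Each donor sees many acceptors, so their number and spread matter, but disc size and fluorescein-lipid density are matched. Protein content is matched too, and having fewer donors would lower the amplitude without slowing the decay. The mutation could in principle alter the terbium site or its quenching, but the agreement in donor-only brightness and lifetime argues against that. Orientation is also a poor explanation, because terbium emission is essentially unpolarised and the lipid-linked dyes tumble many times during its long lifetime.

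The arrangement is thus common to both samples and offers no plausible route to a mutant-specific artefact. Putting the acceptors in the bilayer is what makes the experiment report how closely the tag approaches the membrane. Because there are many acceptors and the protein moves, the signal is an average weighted towards close approaches, and converting it to nanometres would require a geometric model. The direction of the change does not depend on that model.

The result should be read as a real change in distance. In C227W, the C-terminal end of the fragment sits farther from the membrane on average than in wild type, consistent with the transmembrane mutation driving the cytoplasmic CC1 region into a more extended, activated-like conformation.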